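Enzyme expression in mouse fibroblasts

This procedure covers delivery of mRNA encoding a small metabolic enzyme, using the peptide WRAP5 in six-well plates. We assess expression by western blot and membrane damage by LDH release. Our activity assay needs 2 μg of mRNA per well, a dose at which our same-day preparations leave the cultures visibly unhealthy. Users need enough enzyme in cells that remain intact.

1. Assemble the particles 30–90 days before use and keep them at 4 °C. They can become much gentler during storage while still expressing well, a benefit that last-minute mixing forfeits.
2. To make that batch, use 6 nmol of WRAP5 per 2 μg of mRNA, which gives charge ratio 5. Pipette the mRNA into the peptide, each in an equal volume of 5% glucose. Allow 30 minutes for assembly, then sonicate for five minutes.
3. Reserve peptide and frozen mRNA for a fresh control, since support for ageing is limited to HeLa cells and a short reporter.
4. Check for aggregation by light scattering before use. Look for 50–90 nm particles with polydispersity around 0.4 or less, and sonicate heterogeneous batches for five minutes.
5. Apply both preparations to one plate without serum, which blocks delivery. Add serum to 10% after four hours.
6. At 24 hours, calculate percent LDH release as 100 × (treated − untreated) ÷ (lysed − untreated). Compare expression on one blot, because separate blots cannot establish equal potency.
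7. Choose the stored batch if release is lower and enzyme is sufficient. Losing both suggests lost material.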